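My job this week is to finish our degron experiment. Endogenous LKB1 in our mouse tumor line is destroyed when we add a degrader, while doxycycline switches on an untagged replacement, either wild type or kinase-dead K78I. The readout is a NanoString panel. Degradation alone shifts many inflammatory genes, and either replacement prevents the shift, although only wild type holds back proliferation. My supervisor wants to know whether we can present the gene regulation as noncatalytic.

First I must add an inducible D194A line, matched for protein and checked for inactivity by phospho-SIK after degradation. K78I reportedly retains roughly a tenth of normal activity, so my swap probably leaves some catalysis behind. That little can sustain almost normal transcription, and even anti-PD-1 sensitivity in tumors, while growth looks null. Our proliferation result therefore cannot certify the mutant as dead. If D194A resembles degradation alone, as I expect, these genes probably just need little activity. I will call their regulation noncatalytic only if D194A also prevents the shift.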